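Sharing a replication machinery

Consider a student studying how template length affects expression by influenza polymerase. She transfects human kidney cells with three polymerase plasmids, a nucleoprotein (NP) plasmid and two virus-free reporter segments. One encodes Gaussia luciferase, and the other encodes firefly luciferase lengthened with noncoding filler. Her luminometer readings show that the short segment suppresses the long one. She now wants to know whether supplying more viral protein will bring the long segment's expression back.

Two quantities are needed to answer her question. Output is a raw signal divided by the corresponding signal at baseline. Balance is R = (F together / G together) / (F alone / G alone), where F and G are firefly and Gaussia readings under one condition. An R below one means that Gaussia has the advantage.

She should obtain both quantities at baseline, with more NP, with more polymerase and with both raised in proportion. Every condition needs single-reporter and mixed wells at constant total DNA.

The two quantities can move in opposite directions. Polymerase added without NP can depress expression, particularly from the long template. If firefly alone falls more steeply than firefly in mixed wells, R can climb although nothing has become brighter. Recovery therefore means more raw firefly in mixed wells, and it is best sought by raising polymerase and NP together.

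Long templates may depend more heavily on NP, but this has not been established. Since reporter length may alter the response, she needs replicated pilots with her own constructs.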